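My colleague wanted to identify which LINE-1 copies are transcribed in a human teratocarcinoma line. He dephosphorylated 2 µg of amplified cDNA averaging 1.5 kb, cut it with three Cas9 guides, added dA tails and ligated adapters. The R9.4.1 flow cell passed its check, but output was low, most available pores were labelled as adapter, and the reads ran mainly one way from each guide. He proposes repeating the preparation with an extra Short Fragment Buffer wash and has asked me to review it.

Another wash is unlikely to help, because the adapter is probably covalently attached to the cDNA. Dephosphorylation removes 5′ phosphates but leaves 3′ hydroxyls. After tailing, these can apparently join the adapter's phosphorylated strand while its motor-bearing strand remains unjoined. The product comes through cleanup and occupies a pore without feeding in an insert.

The number of ends makes this serious. In picomoles, it is about 3 × micrograms ÷ mean kilobases, or 4 pmol for his sample, against 0.2 pmol for the same mass of 30 kb DNA. His directional bias has a separate cause: Cas9 stays on one cut end, favouring reads from the PAM side.

I recommend this preparation, in which the first step matters most.

1. Seal the existing ends by incubating 2 µg cDNA in 50 µL transferase buffer with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ at 37 °C for two hours. Heat to 75 °C for 20 minutes and purify on beads.
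2. Apply heat-labile phosphatase for 30 minutes at 37 °C, followed by five minutes at 80 °C.
3. Cleave with 10 pmol Cas9-guide complex for 15 minutes at 37 °C.
4. Add thermolabile protease for 10 minutes at 56 °C and inactivate it for 15 minutes at 70 °C, adapting these conditions to the enzyme. This alone should raise output about fourfold.
5. Tail with dA, ligate adapters, and clean using 0.4× beads and Short Fragment Buffer.

Hardly any pores should show adapter in the first 30 minutes. If many do, he should suspect incomplete blocking, whereas empty pores point to insufficient adapted target. Reads should leave each cut in both directions. A foreign DNA spike-in bearing a guide site will reveal how often unrelated molecules become joined. The evidence behind this procedure is slim, so he should make these checks before committing more samples.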